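Anything attached to a protein can interfere with its contacts, and the interference may stay hidden until the system is changed in a second way.

Biochemists meet this when they delete part of a protein to test its role in gripping DNA. A purification tag can spare the whole protein yet weaken the shortened one, probably by covering a backup binding surface. The deleted part then looks essential. In general, an effect measured with a tag present may not be the effect without it.

Consider this booking request.

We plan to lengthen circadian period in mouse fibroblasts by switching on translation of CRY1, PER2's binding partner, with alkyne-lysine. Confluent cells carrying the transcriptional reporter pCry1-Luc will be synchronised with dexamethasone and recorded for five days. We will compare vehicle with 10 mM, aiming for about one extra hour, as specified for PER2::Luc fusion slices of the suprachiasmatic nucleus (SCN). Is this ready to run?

The dose comes from a system with a tagged component, and will be used in one without. Luciferase on PER2 corresponds to the purification tag, and added CRY1 to the deletion. The fusion may alter how the two proteins interact, although this is untested and the mouse lines could differ in other ways. You risk overshooting, with no lower dose to fall back on.

Whereas the biochemist's tag exaggerates an effect, here the tagged line responds less. In SCN, 10 mM adds about one hour with PER2::Luc and up to about two with pCry1-Luc. Even 1 mM, apparently inactive in the fusion line, adds nearly an hour with native PER2. Fibroblasts may or may not follow suit. Before booking the full run, please test vehicle, 1, 5 and 10 mM in cells from both lines with one batch of CRY1 vector, and take your one-hour dose from the pCry1-Luc curve.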